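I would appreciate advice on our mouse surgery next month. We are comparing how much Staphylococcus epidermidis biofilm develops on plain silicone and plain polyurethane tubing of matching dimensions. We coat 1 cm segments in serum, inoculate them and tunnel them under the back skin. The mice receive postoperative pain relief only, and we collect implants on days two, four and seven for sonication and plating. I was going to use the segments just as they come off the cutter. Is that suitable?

Use the segments whole, just as you intended. Intact tubing supports biofilm well under the skin, and the amount that forms is what you want to measure.

The time to alter them is when you are judging a systemic antimicrobial. Host cells and tissue seal off the stagnant interior, which can protect bacteria from circulating drug and make treatment seem ineffective. For that purpose, people should bisect the tubing longitudinally before seeding and rest its hollow side on the underlying tissue. Your animals get only analgesia, so there is no antibiotic effect for a plug to conceal.

Give both materials the same overnight serum coating, incubate them with about 10⁶ cells/mL for 90 minutes at 37°C, and rinse. Culture some extras of each immediately, so that you can separate differences in initial attachment from later growth. Assign mice to materials and harvest days at random, and keep placement and sonication uniform.

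For analysis, reduce each animal's implants to a single average log10 CFU, then compare the materials at each harvest. Confirm any difference with a fresh culture and another round of surgery.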